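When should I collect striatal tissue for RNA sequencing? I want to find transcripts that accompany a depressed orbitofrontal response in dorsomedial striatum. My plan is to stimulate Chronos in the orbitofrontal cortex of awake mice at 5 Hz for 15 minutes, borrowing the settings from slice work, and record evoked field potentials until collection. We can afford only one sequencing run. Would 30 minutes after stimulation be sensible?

Striatal field potentials in awake mice stay near control levels after that 5 Hz session, whereas sustained 60 Hz strongly depresses them. Your plan therefore risks sequencing tissue with little or no depression. A session of 400 theta-burst pulses in 50 Hz bursts does little either.

Record a half-hour baseline with 15 ms pulses at 0.2 Hz, apply five minutes of 60 Hz, wait 14 minutes, and apply five more. Follow the response for your proposed 30 minutes. Persistence over days hasn't been established.

Run control mice on the same clock with nothing but test pulses. This matters because labs' results disagree, and related protocols are effective in other pathways in awake mice. Using one electrode-averaged change per mouse, calculate a confidence interval for the group difference, and add mice if it's wide.

Be careful about calling your hits synaptic plasticity genes, since reduced cortical excitability or opsin responsiveness could also shrink the response. Switch to 60 Hz, collect at 30 minutes, and pay for sequencing once the groups clearly separate.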